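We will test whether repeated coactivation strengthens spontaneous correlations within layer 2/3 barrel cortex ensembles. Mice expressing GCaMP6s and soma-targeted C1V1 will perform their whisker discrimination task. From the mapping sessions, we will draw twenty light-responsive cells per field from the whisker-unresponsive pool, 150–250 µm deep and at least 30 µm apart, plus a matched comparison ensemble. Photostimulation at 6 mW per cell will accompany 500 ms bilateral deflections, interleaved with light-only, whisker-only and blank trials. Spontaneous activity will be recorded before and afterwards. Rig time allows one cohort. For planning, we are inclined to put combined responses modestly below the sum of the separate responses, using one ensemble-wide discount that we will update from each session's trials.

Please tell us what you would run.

A single discount is reasonable if the cells it covers are of broadly one kind, so the thing to check is whether these ensembles mix cells with very different sensory drive. They do not, because every target comes from the whisker-unresponsive pool. Their summed response is essentially their light response, and deflection recruits local inhibition while giving them little evident excitation. A shared shortfall is therefore a sensible planning expectation, although individual cells will scatter around it.

Its exact size need not be known in advance. The interleaved trials supply the light-only, whisker-only and combined responses in every session, each relative to blanks. Subtracting the combined response from the sum of the other two gives the updated discount and shows how strongly the ensemble was actually driven.

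I would run the cohort as planned, with twenty targets per field and one discount updated each session. Test the change in spontaneous correlations against the matched ensemble across mice, attributing any strengthening to the stimulation schedule as a whole.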